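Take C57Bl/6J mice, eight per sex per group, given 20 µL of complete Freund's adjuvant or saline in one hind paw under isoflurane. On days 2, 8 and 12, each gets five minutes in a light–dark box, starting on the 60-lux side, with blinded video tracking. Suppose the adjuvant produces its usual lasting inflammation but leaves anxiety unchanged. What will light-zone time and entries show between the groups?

If this experiment wrongly reported altered anxiety despite sound blinding and saline controls, the likeliest culprit would be the paw. Saline matches the injection and anaesthetic but not the soreness, and the box measures anxiety through walking. A mouse reluctant to move could make fewer crossings and, because it starts in the light, linger there and appear less anxious.

For that to change the result, movement would have to be impaired enough to delay escape by tens of seconds or to suppress exploration substantially. A 20 µL injection into one paw produces swelling, hypersensitivity and guarding, but mice still walk readily on it, and crossing a small box takes only seconds. A modest fall in distance travelled is plausible on day 2, near the peak of inflammation. That would affect entries more than the division of time between compartments, and it should fade by days 8 and 12. Tracked speed and latency to first enter the dark would reveal an unexpectedly large effect.

Repeated exposure could also mislead, because familiarity changes exploration and can make later sessions less sensitive. Both groups have the same schedule, however, so this should shift them together. With anxiety unchanged, there is also no underlying difference for habituation to conceal. The fairly mild 60-lux illumination may give only a moderate dark preference, again in both groups.

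The expected result is therefore similar light-zone time and similar numbers of entries in adjuvant and saline mice on days 2, 8 and 12, in both sexes, despite persistent paw inflammation. Values may drift across sessions in parallel. A slight early dip in entries is possible and should be read alongside locomotion, but a consistent separation between groups is unlikely.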